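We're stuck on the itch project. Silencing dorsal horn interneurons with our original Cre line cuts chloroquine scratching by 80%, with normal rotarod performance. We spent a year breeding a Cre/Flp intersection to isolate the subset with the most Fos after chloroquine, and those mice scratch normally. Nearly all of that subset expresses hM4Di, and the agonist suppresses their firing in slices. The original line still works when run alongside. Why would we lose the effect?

My best bet is that the neurons you need lie outside your intersection. Fos marks activity rather than necessity, including responses to scratching itself and cells that inhibit itch. Next likeliest is redundancy, with the remaining Cre neurons carrying enough signal alone, so normal scratching doesn't rule your subset out.

Keep the broad line and subtract the subset. Silence the remainder using an intraspinal Cre-on/Flp-off hM4Di virus in Cre/Flp mice lacking the DREADD allele, alongside a Cre-dependent virus as a positive control. Allow three to four weeks. If scratching falls just as far, the remainder contains the necessary cells. If sparing your subset restores scratching, it likely contributes redundantly. Weak silencing would look the same, so confirm that both viruses cover and inhibit the remainder comparably.

First, though, check existing tissue for hM4Di in sensory ganglia and brain if the original line expresses it genetically, since the effect could originate there. Failure of both spinal viruses despite good coverage would point the same way.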